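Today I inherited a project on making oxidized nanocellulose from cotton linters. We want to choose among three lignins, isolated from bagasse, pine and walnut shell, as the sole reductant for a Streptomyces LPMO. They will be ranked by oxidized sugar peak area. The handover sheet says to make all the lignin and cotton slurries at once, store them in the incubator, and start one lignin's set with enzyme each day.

These peaks arise when reduced LPMO cleaves cellulose, apparently using electrons relayed by small phenolics from the lignin. Peak area can therefore reflect a slurry's history as well as its lignin. A day spent warm with cellulose can depress the yield without anything being poured off, so this schedule would confound lignin source with waiting time.

Instead, I will weigh dry portions and run all three lignins in each session, adding cotton, buffer and enzyme with the same short delay for every tube. My starting amounts are 10 mg/mL lignin, 2% w/v cellulose and 25 mg enzyme per gram of cellulose, shaken for 24 hours at this enzyme's preferred pH and temperature. Controls will omit enzyme, omit donor, or use 1 mM ascorbate. Washing old slurries would be no rescue, as the solid seems slow to replace its mediators.

Findings on timing are sparse and differ among labs, and they may not transfer to a bacterial enzyme. I will check with replicate stored and new slurries, given equal time with enzyme. Storage is acceptable only if the stored-to-new ratio of blank-corrected areas is about one or higher.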